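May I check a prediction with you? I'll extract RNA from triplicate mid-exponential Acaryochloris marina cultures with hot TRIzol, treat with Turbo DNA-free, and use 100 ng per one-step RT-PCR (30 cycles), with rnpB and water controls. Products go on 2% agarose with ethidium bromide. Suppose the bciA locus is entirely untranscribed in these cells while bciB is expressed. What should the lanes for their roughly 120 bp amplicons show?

Let's follow a cell out of the flask. During harvesting it experiences a few minutes of altered light and oxygen, then hot TRIzol stops transcription and inactivates its RNases. Bacterial messages turn over quickly, so a long wait could lower bciB RNA. But erasing an endpoint band would take a very large loss, and we have no particular reason to expect a prompt harvest to switch on a silent bciA.

Now we follow its chromosome, which carries bciA whether or not it is transcribed. Any surviving DNA could give the same 120 bp product, and the water control wouldn't reveal it. Most DNA partitions away from the aqueous phase in TRIzol, and what remains then meets Turbo DNase. As a rough estimate, 0.1 to 1% DNA in 100 ng of RNA represents ten thousand to a hundred thousand copies of this approximately 8 Mb genome. A thousandfold or greater reduction by DNase leaves at most about ten to a hundred amplifiable copies. A visible ethidium band needs a few nanograms, which at 30 cycles and realistic efficiency takes roughly a few hundred starting copies. Poor digestion could therefore give a faint band, but a normal treatment should leave us below detection, and far below an expressed message.

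We should see a clear band near 120 bp for bciB, no band at that size for bciA, a strong rnpB band at its own expected size, and blank water lanes in all three cultures. Any primer dimer should run lower and look diffuse. A genomic DNA reaction would confirm that the bciA primers work, and if a faint bciA band did appear, a no-RT reaction would show whether it came from DNA.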